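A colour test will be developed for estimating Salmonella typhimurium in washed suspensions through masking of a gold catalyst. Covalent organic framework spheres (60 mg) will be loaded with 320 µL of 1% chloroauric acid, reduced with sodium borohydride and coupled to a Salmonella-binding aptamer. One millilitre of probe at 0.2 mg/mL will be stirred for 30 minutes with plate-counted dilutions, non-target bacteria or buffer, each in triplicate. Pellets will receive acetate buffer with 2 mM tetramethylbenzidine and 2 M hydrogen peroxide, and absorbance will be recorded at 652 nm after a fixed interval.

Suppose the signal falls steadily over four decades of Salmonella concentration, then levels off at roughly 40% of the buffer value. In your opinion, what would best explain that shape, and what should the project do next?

The shape is best explained by saturation of masking. Bound cells increasingly obstruct the gold until nearly every sphere that can attach to a bacterium has done so. Micrometre-sized cells cannot seal a porous sphere, so peroxide and tetramethylbenzidine still reach some gold, leaving substantial activity.

Could the floor instead be the probe's own colour, since aggregated gold absorbs near 650 nm? The loading gives at most about 3% gold by mass, or roughly 6 µg per test. In a reading volume of around a millilitre, that would contribute from a few hundredths to about 0.1 absorbance units, too little to explain 40% of a well-developed blue signal. Every tube also receives the same amount of probe.

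The project should fit a sigmoidal calibration against log plate count, use the falling four decades as the working range, and derive the detection limit from the scatter of the buffer replicates. Samples on the plateau should be diluted and rerun. If the planned non-target suspensions stay near the buffer value, spiked samples are the next step.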